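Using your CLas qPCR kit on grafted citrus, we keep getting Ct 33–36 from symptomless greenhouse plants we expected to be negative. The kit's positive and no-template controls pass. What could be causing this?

My best bet is background amplification from the plant extracts, especially if you are using a 16S target. Other bacteria in citrus can give late signals, and a no-template control won't reveal them. Next likeliest is carryover during sampling or grinding, which that control also misses. A real, low-titre infection is third, unless the budwood is of uncertain origin or psyllids could have entered. Treat these results as inconclusive, and keep the plants apart without propagating from them.

The quickest check is to resample six to ten suspects alongside certified clean citrus and two extraction blanks. Use 100 to 200 mg of midrib and petiole from several mature leaves per plant, with fresh blades and no positives on the bench. Run the old and new extracts in triplicate with the kit and an independent CLas target such as nrdB, including a plant internal control.

If clean citrus also amplifies late while the blanks and second target stay negative, it is background. Check that the curves are properly exponential and the threshold clears baseline drift, then require both targets for a positive call. Simply lowering the Ct cutoff would hide early infections.

If the blanks amplify, or only the old extracts do, suspect carryover. Clean tools and benches with fresh 10% household bleach, rinse, replace opened extraction reagents and process known positives last. Look at your old extraction order too, since late signals following strong positives are a useful giveaway.

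If both targets repeat in fresh extracts with clean controls, treat the plant as infected, test its budwood source and contact your plant health authority where CLas is regulated. For anything still unresolved, retest leaves and fibrous roots in six to eight weeks, when a real infection will often give a lower Ct, or send tissue to a reference laboratory.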